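A small peak in a PCR trace of long CAG repeats can survive reinjection and then move in a fresh reaction, possibly because few long templates amplify. Reinjecting only rereads the same product.

My reading on lifespan has a similar catch. A treatment can convincingly seem to slow ageing in one mouse cohort and not the next, probably because fitted parameters trade off while husbandry shifts death times. Both kinds of precision omit something that was never varied.

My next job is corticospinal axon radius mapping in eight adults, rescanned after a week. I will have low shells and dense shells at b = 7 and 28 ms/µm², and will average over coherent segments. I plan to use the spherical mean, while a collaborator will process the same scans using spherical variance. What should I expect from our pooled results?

Each of us will repeat the scan while keeping our estimator. The rescan is my reinjection, and its error bar is as parochial as one cohort's interval. I could easily claim to know axon size within a few percent. Here, though, fresh volunteers wouldn't help, since the model's assumptions would follow them.

I expect each radius to repeat within about 5%, with mine perhaps a tenth larger. That direction is a fact about these estimators, which the analogies can't supply. Purely axonal signal fitting the model would make them agree. Glia might explain a gap, but my collaborator isn't protected: variance removes somas, whereas realistic processes raise both radii in simulation, usually mine more.

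I'll keep the estimates separate, test their differences per segment, and compare Lin's concordance between estimators with that between visits. Then I'll simulate our noise and vary the diffusivities, especially the parallel one. If a gap remains, we'll report two effective MR radii and call neither purely axonal.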